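Why do samples that ought to be ruined keep giving data? Alkali pulls DNA strands apart, and transposase-based sequencing needs them paired. Still, certain alkaline extracts of bacteria, once precipitated and cleaned, sequence about as well as conventional ones. Enough DNA survives or re-forms, by a route nobody has established.

Then there are spiders left for years in strong ethanol without refrigeration. Their RNA can still deliver thousands of coding sequences, probably because water loss slows its decay and overlapping pieces are enough. In each case people judge by the severity of the treatment, and overlook how little the detector requires.

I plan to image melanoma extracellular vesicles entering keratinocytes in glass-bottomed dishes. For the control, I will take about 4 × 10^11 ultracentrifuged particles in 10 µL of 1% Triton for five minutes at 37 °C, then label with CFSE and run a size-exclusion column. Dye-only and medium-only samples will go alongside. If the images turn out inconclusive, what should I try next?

My control also presumes that harsh processing leaves nothing readable. The detergent is my alkali or ethanol, and whatever remains large and stainable is my usable nucleic acid. The resemblance is only a pattern, but it warns of a bright control, which could make me abandon real uptake. Since I want the signal gone, I must also identify what persists.

This treatment can indeed leave fluorescence near the untreated level while both other controls stay low. So I would first compare eluates by counting, fluorescence and electron microscopy. My recipe supplies only two or three detergent molecules per lipid, which may be marginal. If bilayers remain, I will pilot 100 µL and longer incubation. If fluorescent particles lack bilayers, I will suspect aggregates and try a density gradient. Neither fix is validated, so I will recheck the eluate before calling it a blank.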